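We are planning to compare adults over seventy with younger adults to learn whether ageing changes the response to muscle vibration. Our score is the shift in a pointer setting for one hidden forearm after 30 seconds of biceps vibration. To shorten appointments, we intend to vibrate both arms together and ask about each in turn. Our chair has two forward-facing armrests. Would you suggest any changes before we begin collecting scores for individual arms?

Turn the arm that is not being judged about 90° outward, keeping its elevation, and score each side in a separate trial. Your armrests make the forearms parallel, and in that position vibration of one biceps can take roughly a fifth off the illusion in the other arm. Each score would therefore blend that arm's response with a 2–3° influence from its neighbour. An age difference could come from either. Outward rotation should remove most of the second contribution.

Those figures come from sparse evidence on the right arms of young men, so pilot the arrangement in both age groups. Always vibrate the judged arm, and test the other parallel or rotated, with its vibrator on or off. Give each combination at least three times in random order, waiting for pointer settings to return to baseline.

Take baseline minus vibrated elevation as the score. For each participant, subtract the two-vibrator score from the one-vibrator score. If that difference stays close to zero with rotation in both groups, adopt the rotated posture for the main study.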